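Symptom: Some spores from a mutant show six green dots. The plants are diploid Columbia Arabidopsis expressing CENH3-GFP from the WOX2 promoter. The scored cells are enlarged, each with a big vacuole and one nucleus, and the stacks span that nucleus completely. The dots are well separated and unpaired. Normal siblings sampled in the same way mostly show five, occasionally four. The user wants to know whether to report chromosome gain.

The big vacuole and single nucleus identify these enlarged spores as late uninucleate. A green autofluorescent dot can imitate a centromere in meiocytes, tetrads and young microspores, but it disappears at the mid-uninucleate stage. Your cells are past that point, with the reporter visible and the nucleus still decondensed. Take the counts as they stand, and report the six-dot fraction beside the sibling distribution as evidence of gain. Experience varies between laboratories, so check that your routine nontransgenic control is blank at this stage.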